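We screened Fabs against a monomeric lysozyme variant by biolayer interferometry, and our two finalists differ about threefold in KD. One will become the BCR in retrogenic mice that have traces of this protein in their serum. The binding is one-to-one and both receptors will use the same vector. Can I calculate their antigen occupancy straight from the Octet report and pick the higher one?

Not reliably. Like SPR, the Octet measures antibody outside the membrane, and a threefold advantage may reverse on B cells despite monomeric antigen and equal expression. Evidence for this is slim, so check your pair directly.

Put both receptors into B cells and compare cells with equal Fab staining of surface immunoglobulin. Titrate your lysozyme from serum levels to saturation, expressing background-subtracted binding as a fraction of the plateau. Also time the loss of labeled lysozyme under excess unlabeled competitor. Pick whichever receptor is fuller at serum levels, with slower loss as corroboration.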